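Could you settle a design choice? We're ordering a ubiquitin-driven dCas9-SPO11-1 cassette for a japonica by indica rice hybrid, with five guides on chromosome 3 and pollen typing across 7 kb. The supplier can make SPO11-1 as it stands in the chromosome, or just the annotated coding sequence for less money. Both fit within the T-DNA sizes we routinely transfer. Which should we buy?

Size would be the usual objection to the longer one, but you already transfer constructs that large. Think instead about what the discount removes. An annotation gives you one way of splicing a gene, and discards both the alternatives and any help that introns give to expression. The protein can look right on paper and still do nothing in the plant.

That can happen with this rice fusion: the cDNA form can leave spo11-1 mutants as sterile as dCas9 alone does. Nobody has established which explanation applies, but the cheaper order risks a negative result that you would blame on five perfectly good guides.

Buy the genomic version with its introns. Findings aren't consistent across labs, so verify it before making hybrids. Transform callus from a spo11-1 heterozygote's seeds, pick the homozygous null regenerants, and look for restored seed set relative to dCas9-only plants, with full-length fusion in the anthers. When you reach pollen typing, run mixed parental pollen beside the test and wild-type hybrids. Over 7 kb, false recombinants may match real ones in number, so subtract that mixture's rate from both.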